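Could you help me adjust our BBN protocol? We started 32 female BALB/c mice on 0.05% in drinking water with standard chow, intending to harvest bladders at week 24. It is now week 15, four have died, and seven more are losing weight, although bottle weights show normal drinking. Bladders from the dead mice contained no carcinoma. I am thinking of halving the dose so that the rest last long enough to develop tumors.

They probably have tumors already. In BALB/c females on this regimen, the likeliest cause of wasting and death is invasive urothelial carcinoma of the renal pelvis or ureter. Most are affected by weeks 17 to 20, while few have bladder cancer.

Keep the dose and chow unchanged, since diet can shift the tumor site. Euthanize mice at humane limits and finish near week 17. From every animal, including those found dead, section both kidneys through the pelvis, both whole ureters and the bladder. The attribution needs that confirmation, so seek other causes if invasion is absent.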